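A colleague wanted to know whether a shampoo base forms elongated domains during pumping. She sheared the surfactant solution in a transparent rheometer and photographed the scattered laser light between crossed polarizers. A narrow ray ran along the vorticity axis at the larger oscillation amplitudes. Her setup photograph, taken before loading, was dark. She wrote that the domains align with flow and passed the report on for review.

A rheometer's glass can throw a narrow ray at one plate angle and none at another, and crossed polarizers do not necessarily block it. Her dark photograph therefore clears only one patch of glass. The amplitude dependence does not settle the matter either, because larger oscillations carry more glass through the beam and can change the solution's birefringence.

She should photograph the empty fixture at several lower-plate rotations, and ideally several upper-plate rotations, keeping the original beam position, polarizers, exposure, and gain. If the ray turns up, she should clean the optics or select a clear position and rerun the solution. Any artifact that remains needs a sector mask, sized from those photographs and held constant across amplitudes. Its pixels must be omitted when she calculates intensity against azimuth.

Her conclusion may still be right. If the ray never appears without sample, returns after cleaning and reloading, and tracks deformation reproducibly, she can leave it unmasked and attribute it to micron-scale structure. For now, the report should say that its origin is undetermined.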